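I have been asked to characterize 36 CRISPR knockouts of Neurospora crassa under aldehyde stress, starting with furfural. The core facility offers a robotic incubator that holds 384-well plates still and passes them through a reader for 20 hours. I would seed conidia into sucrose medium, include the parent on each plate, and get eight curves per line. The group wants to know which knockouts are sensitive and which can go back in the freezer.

The usual move is to shelve every line whose curve matches the parent's, but that can throw out real hits. In this fungus, a knockout can be clearly furfural-sensitive on agar and unremarkable in still liquid. Eight wells would only make the same limited measurement more precise.

Two explanations compete, and I can't rank them. Early absorbance may mostly register germination and first biomass, missing sustained extension, or the defect may need harsher stress than the wells deliver. Certainly 60 mM holds wild type back for nearly two days on agar and only hours in liquid.

So I need agar beside the robot, both at 0, 15, 30 and 60 mM, because some differences show at only one strength. I'll follow colonies for several days, divide each line's treated extension rate by its untreated rate, and compare that ratio with the parent's. Lag gets its own score. I'll also count germinated conidia at four and six hours, with and without 30 mM. Only lines normal on everything go back in the freezer.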